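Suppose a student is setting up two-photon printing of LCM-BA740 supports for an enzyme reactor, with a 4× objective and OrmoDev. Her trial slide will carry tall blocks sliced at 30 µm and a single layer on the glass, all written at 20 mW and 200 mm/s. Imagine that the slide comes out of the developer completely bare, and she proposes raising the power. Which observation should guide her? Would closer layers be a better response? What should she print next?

First, the single layer is gone too. It involves no stacking, so its loss cannot be blamed on layer spacing.

Second, closer layers are not the answer. They are the remedy when single layers survive but widely spaced tall blocks come out short, deformed or missing, a failure that extra power does not cure. Here even one layer cannot get through development, and fast scanning raises the power required.

Third, her proposal is right. She should print single layers at increasing powers, find the lowest that survives, and reprint the blocks above that power.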